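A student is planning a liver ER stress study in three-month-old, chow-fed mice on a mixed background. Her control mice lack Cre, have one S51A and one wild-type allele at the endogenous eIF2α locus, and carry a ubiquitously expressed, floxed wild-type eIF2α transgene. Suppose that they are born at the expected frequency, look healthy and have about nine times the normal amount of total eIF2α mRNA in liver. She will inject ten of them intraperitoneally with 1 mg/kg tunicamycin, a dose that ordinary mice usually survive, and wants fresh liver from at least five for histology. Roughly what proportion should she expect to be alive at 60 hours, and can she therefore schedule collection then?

Your controls differ from ordinary mice in two ways that could affect tunicamycin tolerance. The S51A allele makes eIF2α that PERK cannot phosphorylate, and losing that response altogether leaves the liver very vulnerable to ER stress. However, your animals retain one wild-type allele and, without Cre, an intact wild-type transgene. Phosphorylating only part of the eIF2 pool is enough to inhibit the scarcer eIF2B, and the transgene should dilute the mutant share further. The metabolic weakness of heterozygotes also matters mainly on a high-fat diet, whereas yours eat chow.

The ninefold mRNA excess deserves more thought, because surplus unphosphorylated eIF2α might seem able to keep translation running under stress. But it works in initiation only as part of a complex with the beta and gamma subunits, whose genes have not been amplified. Unassembled subunits tend to be degraded, so nine times the message is unlikely to mean nine times the protein, much less nine times the functional complex. Free alpha subunit could conceivably compete for PERK, but a strongly activated kinase turns over many substrate molecules. Normal birth frequency and health also argue against a badly disabled pathway, on which pancreatic function depends, although they cannot prove normal reserve under challenge.

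As for timing, this dose typically produces weight loss and fatty liver over the first few days, with kidney injury peaking around days three to four. At 60 hours I would expect unwell but living animals. A mixed background adds variability, yet you have a generous margin: even at 70% true survival, you would get at least five of ten about 95% of the time.

Expect roughly 90% to be alive, about nine of your ten mice, and schedule fresh liver collection at 60 hours. The exact percentage is an estimate from the biology, but I am fairly confident you will have at least five.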